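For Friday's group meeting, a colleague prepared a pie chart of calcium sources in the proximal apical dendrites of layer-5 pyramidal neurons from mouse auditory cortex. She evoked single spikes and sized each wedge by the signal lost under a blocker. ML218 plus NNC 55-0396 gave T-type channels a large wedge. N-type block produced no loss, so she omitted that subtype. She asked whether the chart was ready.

This chart probably exaggerates T-type entry and may wrongly erase N-type entry. The T-type drugs can shrink the local spike, while N-type block can widen it through lost BK activation, letting extra calcium in elsewhere.

She should image dendritic voltage at the same spot under each treatment. Where the spike shrinks, the share remains unknown. For N-type, she should block BK first with 1 μM iberiotoxin and compute 1 − (signal with both)/(signal with iberiotoxin), valid for that broadened spike. These effects are not consistent across labs, so she needs to check her own cells.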